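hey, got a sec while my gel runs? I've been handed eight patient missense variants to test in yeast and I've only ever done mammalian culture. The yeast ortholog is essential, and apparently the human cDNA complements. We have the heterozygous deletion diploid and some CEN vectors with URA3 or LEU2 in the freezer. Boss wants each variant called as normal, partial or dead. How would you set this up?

Sure! I'd use a plasmid shuffle. You keep the deletion alive with a wild-type URA3 plasmid, add each variant on LEU2, then plate on 5-FOA, which kills cells that retain URA3. Anything growing is relying on the variant.

Clone the yeast gene with about 500 bp upstream and 300 bp downstream into the URA3 vector. Transform the diploid using lithium acetate, sporulate for about five days, and get a yeast neighbor to help dissect 10 to 20 tetrads. You want a haploid that carries the deletion marker, grows without uracil, needs leucine and dies on 5-FOA. Check first that the deletion isn't itself marked with URA3 or LEU2.

Meanwhile, put the human cDNA in the LEU2 vector with the yeast gene's promoter and terminator. Confirm that it complements before making the variants. If rescue is weak, try the ADH1 or stronger GPD promoter, but use the weakest that works, since overexpression hides partial defects.

Transform in the eight variants, wild-type human cDNA and empty vector, plus known benign and pathogenic variants if available. Grow three transformants each overnight without leucine but with uracil, so the covering plasmid can be lost. Adjust to an OD600 of 1 and spot 5 µl of tenfold dilutions onto plates lacking leucine, with and without 1 g/L 5-FOA. The 5-FOA plates need uracil too. Read after three to five days at 30°C.

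Call a variant dead if it matches empty vector, ignoring occasional isolated colonies, which are usually escapers. Retest survivors at 25, 30 and 37°C and measure growth rates. Reproducibly slower than human wild type is partial, and within its range is normal. A western will show whether poor performers simply make less protein, though dead variants need sampling before 5-FOA.

Budget six to eight weeks, and tell your boss that normal in yeast doesn't prove benign in patients.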